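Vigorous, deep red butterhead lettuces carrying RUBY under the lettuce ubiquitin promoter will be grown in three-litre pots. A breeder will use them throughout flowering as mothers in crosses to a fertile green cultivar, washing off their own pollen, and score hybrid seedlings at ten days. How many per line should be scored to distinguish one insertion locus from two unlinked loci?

Model answer: Healthy appearance can conceal a missing function, much as a Pseudomonas colony can clear milk yet lack another enzyme required to grow on it. In deep red RUBY lettuce, vigour and yellow pollen conceal apparent male sterility, and selfing gives only 0–50 seeds.

For that to upset a plan, the plan must rely on the red plants' pollen. Here the green cultivar supplies it all, and red mothers do set seed with wild-type pollen, typically tens per line.

The ordinary testcross calculation therefore applies. One locus gives half pigmented offspring, and two give three quarters. Score about 40–50 seedlings per line.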